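Ask a yeast geneticist about a mutant that adds little volume before committing to division, and you'll probably hear that it commits too soon. But volume added depends on growth rate as well as time. A moderately slow grower waits just as long as a normal cell of the same birth size, and simply gains less.

The general point is that a score with two inputs cannot tell you which one changed. Screen on it, and you collect slow growers while believing you have found broken timers.

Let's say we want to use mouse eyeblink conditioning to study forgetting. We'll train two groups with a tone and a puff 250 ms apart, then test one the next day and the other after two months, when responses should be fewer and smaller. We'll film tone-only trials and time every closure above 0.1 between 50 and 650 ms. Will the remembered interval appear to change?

We are again reading a timer through a measurement with another input, and our groups differ in that input. As real events become scarce, an average increasingly describes whatever else the detector catches. Our rested mice correspond to the slow growers, memory strength to growth rate, and mean latency to volume gained.

The yeast can't give us the direction, though. For that you need to know that small, randomly timed lid movements exceed 0.1. Spread evenly over this window, they average 350 ms. They will form a greater fraction of the rested group's detections, so onsets will look later, peaks somewhat later, and both more variable. You could conclude that remembered intervals stretch, when the memory had only faded.

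The geneticist can switch to counting minutes. We are already measuring time, so we must compare blinks of like size. Draw amplitude against latency for each group and see that their sizes overlap. Include each trial's amplitude in the main model, with mouse as a random effect, treating onset and peak separately. Then refit without amplitude, and again with a threshold above the scattered small movements, set blind to group. Argue for a changed interval only if large blinks of equal size still arrive at different times.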